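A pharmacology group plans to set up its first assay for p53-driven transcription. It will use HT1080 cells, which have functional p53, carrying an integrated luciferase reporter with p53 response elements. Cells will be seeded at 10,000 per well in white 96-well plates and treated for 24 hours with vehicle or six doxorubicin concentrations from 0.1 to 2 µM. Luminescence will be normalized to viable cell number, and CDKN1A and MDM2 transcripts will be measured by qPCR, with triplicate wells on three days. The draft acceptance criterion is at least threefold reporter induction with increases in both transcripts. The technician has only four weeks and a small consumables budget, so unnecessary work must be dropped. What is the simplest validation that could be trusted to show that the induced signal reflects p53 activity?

Would threefold induction with both transcripts rising be enough? It would make p53 activation very likely, since these cells have functional p53 and doxorubicin is a strong stimulus. But I need to know whether p53 causes the luminescence, and all three readouts could rise together without establishing that.

What else could raise the signal? Differences in cell number are addressed by normalization, although dividing by a very low viability reading could inflate the ratio. Chance is addressed by three separate days. However, doxorubicin also disturbs chromatin and activates other stress pathways, which might stimulate the reporter's minimal promoter or integration site. Nothing in the draft excludes that.

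Could I settle it with nutlin-3? A response would show that p53 can drive the reporter, but not that it accounts for the doxorubicin signal. What about a mutant-element reporter or a knockout clone? Either would be informative, but making a stable line would strain four weeks. Pifithrin-α is too unreliable an inhibitor to decide the matter.

What is the cheapest direct test, then? Transient TP53 knockdown takes days and uses the existing cells and readouts. Loss of CDKN1A and MDM2 induction would provide a functional check on it.

What can I drop to pay for that? I do not need qPCR at all six concentrations, so I would restrict it to the knockdown experiment.

My plan is to run one luciferase and viability titration, then choose the lowest dose giving at least threefold induction with most cells surviving. I would compare that dose with vehicle after TP53 or non-targeting siRNA, in triplicate on three days, confirming TP53 depletion in the same cDNA. I would accept the assay if the control cells meet the draft criterion and knockdown removes most of the induced signal, say 70% or more. I am fairly confident it will pass.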